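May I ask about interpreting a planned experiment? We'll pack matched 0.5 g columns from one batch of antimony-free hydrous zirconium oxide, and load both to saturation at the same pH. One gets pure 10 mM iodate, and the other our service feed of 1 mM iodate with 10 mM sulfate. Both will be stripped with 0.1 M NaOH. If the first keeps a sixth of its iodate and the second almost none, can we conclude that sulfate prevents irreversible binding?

Many reviewers would ask whether reduction to iodide upsets your balance, but that concern belongs to antimony(III)-doped material, and yours has none.

The harder issue is that your two loading histories differ in two respects. How firmly a surface holds something can depend both on how strongly it was driven on and on what competed with it. When these change together, either may account for the outcome.

Concentrated iodate may promote tight, probably inner-sphere, binding, and sulfate may block it. Both would give the result you describe. By crediting sulfate alone, you could overstate its role, and wrongly promise clean stripping for a concentrated stream merely because it contains sulfate.

What you could conclude is that resistant iodate depends on how this oxide is loaded, so that neither the first column's percentage nor its residue per gram predicts service recovery. That is the known pattern, and sulfate competition is a plausible but unproven explanation.

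To test it, use four conditions, with 1 mM and 10 mM iodate each loaded with and without 10 mM sulfate. Use fresh oxide throughout, strip identically until release is negligible, and measure iodine on the solids. Compare matching cycles, since fresh material can recover less even with sulfate. If sulfate is responsible, adding it should shrink the residue at the same iodate concentration. If concentration is responsible, dilution should shrink it without any sulfate.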